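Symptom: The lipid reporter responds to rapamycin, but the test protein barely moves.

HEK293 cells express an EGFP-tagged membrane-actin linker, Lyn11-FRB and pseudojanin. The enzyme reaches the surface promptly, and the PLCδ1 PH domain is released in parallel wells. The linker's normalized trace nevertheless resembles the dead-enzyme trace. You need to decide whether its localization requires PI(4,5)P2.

Compare the linker's resting localization with and without Lyn11-FRB before accepting this result. The anchor can shrink the membrane pool in active and dead groups alike, and normalized traces conceal the loss.

1. Image linker alone, linker with anchor, the complete system and free EGFP. Match expression, total DNA and timing, and omit reporters and rapamycin.

2. Divide mean membrane intensity by the sum of mean membrane and cytosolic intensities, and multiply by 100. Do not normalize. The EGFP score represents complete release.

3. If the anchor lowers the score, titrate it down or change tether. Confirm restored localization and continued reporter release. If the score is unchanged and well above EGFP, the traces validly test short-term retention.

4. Cross-check without anchor, using about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and linker alone. Separately verify PI(4,5)P2 reporter loss and phosphatidylserine reporter retention. Linker loss specific to active enzyme supports direct or indirect dependence.

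Anchor interference is sparsely documented. Oligomerization or membrane insertion can also explain a flat trace.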